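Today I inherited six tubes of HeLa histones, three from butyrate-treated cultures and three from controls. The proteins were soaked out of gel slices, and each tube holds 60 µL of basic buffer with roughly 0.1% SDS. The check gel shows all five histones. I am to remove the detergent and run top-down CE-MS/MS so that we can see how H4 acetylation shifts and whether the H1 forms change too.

Most people would reach for acetone precipitation, but with these basic eluates it could spoil both answers. H1 could vanish from my spectra, and +98 Da satellites could clutter the H4 acetylation pattern. The likely source of those peaks is acetone condensing in base and then reacting with protein. I cannot count on ice or speed to save me.

I will use about 25% trichloroacetic acid, since it brings H1 down in a pellet that dissolves again. That means adding 20 µL of 100% (w/v) stock dropwise per tube, waiting 30 minutes on ice, and spinning for 10 minutes at 10,000 × g and 4 °C. Two brief cold acetone washes should be tolerable on the acidic pellet. I will air-dry, dissolve in water and vacuum-dry before any pH 9 ammonium acetate goes in.

This rests on thin evidence, so I will rehearse with a five-histone standard, checking H1 and satellites against an untouched portion. I also need its H4 recovery, because the acid favors H1.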